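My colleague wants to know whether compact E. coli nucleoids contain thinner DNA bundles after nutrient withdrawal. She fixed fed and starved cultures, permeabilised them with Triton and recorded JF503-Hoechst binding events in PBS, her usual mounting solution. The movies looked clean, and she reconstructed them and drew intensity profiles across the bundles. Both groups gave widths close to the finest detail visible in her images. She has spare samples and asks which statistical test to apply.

The widths need better images before they need a test. Localisation error σ alone spreads a thin line to a full width at half maximum of about 2.35σ, so different bundles can look alike.

PBS is the avoidable weakness. Although this probe blinks without additives, it is brighter in Tris with cysteamine (MEA), which should shrink that blur by roughly a third. Binding durations barely change, so thiol-driven dark states are no reason to hold back.

She should reimage both groups in fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted last to pH 8.0, with no scavenger and 400–800 pM probe at non-overlapping density. To confirm the benefit, she should record the same cells in each buffer at unchanged settings, washing at least three times between them. Unmerged data should show more photons per frame, better nearest-neighbour precision, similar event lengths and a steady localisation rate.

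She can then merge consecutive localisations, remeasure and compare widths using independent cultures as replicates. Widths still at the resolution limit remain upper bounds.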